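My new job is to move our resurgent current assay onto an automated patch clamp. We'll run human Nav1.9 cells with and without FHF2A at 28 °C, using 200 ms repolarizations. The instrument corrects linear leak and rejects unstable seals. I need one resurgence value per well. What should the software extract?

Leaky seals are the usual complaint about these machines, but correction and rejection take care of that. What bothers me is reducing a long trace to one number. If several processes feed it, the one on the label gets too much credit. Thymus qPCR may overstate where an antigen is made in this way, by counting noncoding-strand RNA along with the message.

In manual recordings, Nav1.9 develops a sustained current over tens of milliseconds without FHF, probably window current. I suspect it will here too, so an unrestricted peak search could pass wells with no resurgence.

The FHF-dependent hump peaks around 2 ms at room temperature, and may be quicker when warmer. I'll locate it by overlaying normalized traces from both groups, then lock the cursors after the control tail and before the slow climb. I'll export that maximum divided by peak transient current. Late current gets a separate field, with end-of-step subtraction switched off.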